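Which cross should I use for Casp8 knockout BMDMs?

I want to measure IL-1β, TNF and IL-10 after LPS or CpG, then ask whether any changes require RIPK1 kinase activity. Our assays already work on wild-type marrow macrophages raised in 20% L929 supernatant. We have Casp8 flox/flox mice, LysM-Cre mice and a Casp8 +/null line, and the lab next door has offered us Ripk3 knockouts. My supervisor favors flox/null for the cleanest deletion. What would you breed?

Breed **flox/flox LysM-Cre**, with Cre-negative flox/flox littermate controls, and swap the L929 supernatant for **100 ng/mL recombinant M-CSF**.

The null allele may backfire here. With only one copy to excise, progenitors may lose caspase-8 while they still need it, leaving you growing escapers. Two floxed copies may delay the loss enough. Decline the Ripk3 mice for now, because you can get cells without them and that background suppresses much of the response you want.

Use the M-CSF in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. Transfer 1.75 million cells per well to six-well plates on day 6. A day later, give 10 ng/mL LPS or 5 µg/mL CpG. For the RIPK1 question, add 30 µM necrostatin-1 to parallel wells only at stimulation. Track LDH too, as background death will be higher.

Results vary from lab to lab, and the separate contributions of genotype and medium are untested. Try both changes together, checking yield, PCR and a caspase-8 blot before trusting any ELISA.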